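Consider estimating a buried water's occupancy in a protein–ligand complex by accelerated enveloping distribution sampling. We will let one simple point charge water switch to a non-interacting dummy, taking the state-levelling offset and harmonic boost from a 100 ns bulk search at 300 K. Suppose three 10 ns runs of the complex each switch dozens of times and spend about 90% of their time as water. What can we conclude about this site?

Let's first ask what the offset buys us. Removing a simple point charge water from bulk costs roughly 25 kJ/mol, and the search compensates for that so water and dummy are about equally populated there. Carrying that offset into the complex makes bulk our reference. Odds of nine to one then correspond to RT ln 9, about 5.5 kJ/mol in favour of water in the site.

Are we switching fast enough? Dozens of switches in 10 ns implies, roughly, water visits of several hundred picoseconds and dummy visits of tens. Across three runs we have perhaps fifty round trips or more, giving a rough uncertainty of 0.5 to 1 kJ/mol, well below the signal. Much slower rearrangements of an empty pocket remain unsampled, so our result applies to this bound conformation.

Is the molecule still probing the site? A free dummy can travel several ångströms in a picosecond, so it needs to be held there, and another water could in principle take its place. But escape into bulk would drive us towards 50:50, and a refilled cavity would make switching back difficult. Repeated returns and 90% water in all three runs argue against either dominating. A restraint does introduce a volume correction, although that is only about 1.7 kJ/mol for a twofold departure from the 30 Å³ available per bulk water.

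Finally, our time fractions come from a boosted surface, so they need reweighting. The boost flattens energy differences and generally narrows the gap between states. It would have to create a ninefold preference, absent in bulk with the same parameters, to overturn the direction, which is unlikely.

We can conclude that this is a favourable hydration site, occupied most of the time, and that the water belongs in our model of the complex. Roughly 90% occupancy and 5 to 6 kJ/mol of stabilisation are reasonable first estimates, with the reported figures taken after reweighting and any restraint correction.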